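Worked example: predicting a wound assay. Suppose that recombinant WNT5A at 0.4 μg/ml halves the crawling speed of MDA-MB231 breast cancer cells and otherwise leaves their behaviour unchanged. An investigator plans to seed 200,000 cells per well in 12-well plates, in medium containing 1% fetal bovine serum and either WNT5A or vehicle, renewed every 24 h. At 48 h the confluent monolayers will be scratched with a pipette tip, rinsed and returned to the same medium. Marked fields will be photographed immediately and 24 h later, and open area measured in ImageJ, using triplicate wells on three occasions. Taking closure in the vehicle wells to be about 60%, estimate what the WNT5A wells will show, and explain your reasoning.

I start with the gap, which closes at a rate roughly proportional to cell speed while the edges remain apart. Halving speed should therefore turn 60% closure into about 30%.

Could division distort that? The serum supports some growth, but 1% limits it, and WNT5A is stipulated to leave proliferation unchanged. Both groups should reach the scratch at similar density. If division supplied even ten of the 60 percentage points, I would predict 35%, which is only a small shift.

Next I consider what else the materials do. WNT5A is lipid-modified and can stick to plastic or lose activity, but serum proteins help carry it, and daily renewal limits the loss. Any carrier or detergent is matched by the vehicle. The tip scrapes away matrix and injures edge cells equally in both groups. Rinsing removes debris and briefly removes WNT5A, which the treatment medium restores. Marking and photographing the plates affect both groups alike. None of these should appreciably alter the comparison.

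I expect roughly 30% closure with WNT5A, perhaps up to 35%, leaving about 65–70% of the original area open compared with 40% in vehicle wells. That difference would reflect slower migration.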